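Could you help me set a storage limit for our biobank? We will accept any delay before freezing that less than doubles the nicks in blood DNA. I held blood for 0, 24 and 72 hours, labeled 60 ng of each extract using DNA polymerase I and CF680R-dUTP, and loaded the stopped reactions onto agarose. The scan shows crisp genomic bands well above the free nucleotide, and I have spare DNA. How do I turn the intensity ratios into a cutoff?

Those bands get their fluorescence from incorporated label plus impurities in CF680R-dUTP that travel with genomic DNA. The extra signal pulls ratios toward one, so you could approve a damaging delay.

Relabel your spare DNA and pass every stopped reaction through a P30 gel-filtration spin column before loading. Include no-polymerase and no-DNA controls with full dye, which should be nearly blank afterward. Subtract the no-polymerase intensity, divide by the DNA recovered in each band, and compare with time zero. Apply your twofold cutoff to those ratios, treating the existing intensities as upper bounds.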